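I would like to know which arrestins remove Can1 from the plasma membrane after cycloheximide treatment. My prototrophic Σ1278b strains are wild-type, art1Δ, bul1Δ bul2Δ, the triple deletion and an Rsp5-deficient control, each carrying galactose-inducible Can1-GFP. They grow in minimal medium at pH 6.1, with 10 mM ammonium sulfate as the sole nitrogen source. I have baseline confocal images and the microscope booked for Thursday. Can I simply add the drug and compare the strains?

A quick verdict based on bright vacuoles could mistake GFP that was already inside the cell for new endocytosis, so give each strain an untreated partner. With that control, your straightforward comparison is right.

Deletion panels can mislead when cycloheximide is added to proline-grown cells, because Can1 then enters the cell even without Art1, Bul1 and Bul2. Can1 substrates in the medium can also make the response look Art1-dependent. Your cells receive only ammonium as nitrogen and need no amino acid supplements, so neither problem applies. Keep your medium, in which cycloheximide can still raise TORC1 activity.

1. Induce Can1-GFP with galactose. Add 3% glucose an hour before treatment to stop expression and let existing molecules reach the surface.

2. Split each culture. Give one portion 50 µg/mL cycloheximide and leave another untreated. Give a third 5 mM arginine as a positive control for Art1.

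3. Take samples at 30 minutes and immunoblot for faint ubiquitin conjugates above the main Can1-GFP band. Also confirm TORC1 stimulation by looking for an Npr1 mobility shift that rapamycin prevents.

4. Image the cultures at three hours with identical settings.

5. Draw two concentric ellipses on each cell, one just outside the plasma membrane and one just inside it. Divide the mean intensity of the ring between them by the mean intensity of the interior.

6. Compare treated and untreated ratios within each strain. A decrease indicates endocytosis.

Read the panel in the ordinary way, taking a lost response to mean that the deleted adaptors are required. Expect a decrease in wild-type and art1Δ cells, and little or none in cells lacking Bul1/2 or deficient in Rsp5. The conjugates should follow the same pattern. Avoid crediting vacuolar delivery entirely to TORC1, since cycloheximide may also inhibit recycling.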